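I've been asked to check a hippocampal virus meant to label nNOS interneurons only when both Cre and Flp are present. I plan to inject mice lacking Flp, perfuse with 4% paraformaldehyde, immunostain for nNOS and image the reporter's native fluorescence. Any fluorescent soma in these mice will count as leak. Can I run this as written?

An antibody applied after crosslinking makes me pause, since a probe misses whatever it can't reach. Amyloid fibrils grown with an amphipol polymer barely light up their reporting dye, possibly because the polymer coats them. Likewise, 4% fixative probably masks nNOS, roughly halving the positive somata compared with brief 1% fixation, and correct targeting then looks leaky.

But that error needs the verdict to depend on nNOS staining. Mine doesn't. Without Flp, no cell should express the reporter, so a fluorescent soma is leak whether it contains nNOS or not. Hidden nNOS can't add or remove one. I'll perfuse with 4% as planned and count the fluorescent somata.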